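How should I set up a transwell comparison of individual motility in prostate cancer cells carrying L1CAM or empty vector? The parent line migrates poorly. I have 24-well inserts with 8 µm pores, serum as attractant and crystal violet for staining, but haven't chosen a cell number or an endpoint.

Best answer: Ask whether your manipulation changes anything else that the readout responds to. If it does, your ranking may follow that trait instead. Bacteria with the most active surfactant extract can make a modest halo on oil-misted agar, probably because their surfactant dissolves poorly and stays put.

Crossing a membrane likewise takes both motility and freedom to leave. L1CAM is an adhesion protein, so crowded overexpressers probably tether each other on top. Seeding heavily and waiting, tempting with a slow line, can make the faster cells look slower.

Use about 2 × 10⁴ cells per insert, plus a parallel set at 2 × 10⁵. Try both lines at 4, 8 and 16 hours, and fix at the first countable time, while sparse cells are still mostly single. If numbers are low, count whole membranes and add inserts. Keep the L1CAM-to-control ratios separate by density, and read individual motility from the sparse one.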